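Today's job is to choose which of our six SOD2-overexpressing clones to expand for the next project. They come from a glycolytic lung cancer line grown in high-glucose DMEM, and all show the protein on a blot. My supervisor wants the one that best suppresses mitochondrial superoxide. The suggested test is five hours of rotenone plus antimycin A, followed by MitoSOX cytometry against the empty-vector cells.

I need to take glucose out when the inhibitors go in. Otherwise even the empty-vector cells may hardly brighten, leaving SOD2 nothing measurable to suppress, and I would be picking a clone from noise. Extra drug probably won't rescue that, and neither will starvation by itself. The large response comes from combining them.

As this doesn't hold in everyone's hands, I'll begin with empty-vector cells, testing drug against solvent in the presence and absence of glucose.

Two warm PBS washes will precede the switch to glucose-free DMEM with dialyzed serum and normal glutamine and cystine. Rotenone stays at 0.5 µM, while I test antimycin at 1, 10 and 100 µM. I'll aim for 4–6 hours, stopping sooner if viability falls, as it can with high SLC7A11. Then I'll give 5 µM MitoSOX for half an hour without glucose, wash, and immediately read viable cells.

Once the mildest effective challenge is fixed, I can subtract each clone's matched solvent median and favor the clone with the smallest reproducible increase.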